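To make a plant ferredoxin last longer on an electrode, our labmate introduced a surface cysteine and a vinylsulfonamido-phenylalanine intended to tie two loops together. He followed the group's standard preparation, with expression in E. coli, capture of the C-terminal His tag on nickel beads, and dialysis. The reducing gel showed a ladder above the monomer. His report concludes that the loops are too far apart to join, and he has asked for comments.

The telling detail is that a vinylsulfonamide-bearing protein went through nickel purification with a His tag. That combination can yield oligomers from well-placed staples, so the ladder does not establish that the distance is wrong. The precedent is only qualitative and comes from myoglobin, which makes a retest necessary.

He should keep both positions and put a TAA stop ahead of the tag, since proteolytic removal could be too late. Plant ferredoxins are acidic, so anion exchange at a pH that preserves the cluster is a reasonable choice. After excluding truncated products, he should concentrate the pool, give it a night near pH 8.5 for closure, return it to pH 7.0, and run it beside the parent and tagged sample.

Because this staple adds no mass, he needs iodoacetamide labeling, which adds 57 Da per free cysteine. The parent will control for native cysteines. Vinylsulfonamide may close only about halfway even at a good site, in which case chloroacetamide is the next thing to try. Melting temperature, cluster retention and electron transfer should decide the design's fate.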